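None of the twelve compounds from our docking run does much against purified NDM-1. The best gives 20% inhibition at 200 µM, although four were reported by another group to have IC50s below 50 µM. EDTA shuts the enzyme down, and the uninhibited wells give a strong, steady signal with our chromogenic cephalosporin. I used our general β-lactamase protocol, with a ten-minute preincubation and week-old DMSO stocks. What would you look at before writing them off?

I'd look first at the assay conditions, especially zinc and substrate concentration. Eight inactive docking hits would be unremarkable, but missing all four reported inhibitors suggests a systematic difference. Your best result implies an IC50 near 800 µM, at least sixteenfold off. EDTA shows that the activity is metal dependent, but not that the assay can detect modest inhibitors.

1. Compare your zinc with theirs. An excess, such as 50 to 100 µM, can mask metal-binding compounds. Try 0, 1, 10 and 100 µM added zinc in 50 mM HEPES, pH 7.2, with 0.01% Triton X-100. Potency that vanishes with zinc suggests chelation, which may be all the other group saw.

2. Check substrate against Km. NDM-1's Km for nitrocefin is typically a few micromolar, so 100 µM could raise a competitive IC50 twentyfold or more. Measure yours and work as close to it as the signal permits, using initial rates and subnanomolar enzyme. Imipenem at 300 nm in UV plates is a useful alternative because its Km is higher.

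3. Make fresh stocks from solid, particularly for thiols, which oxidize readily in DMSO. Look for precipitation on dilution, and keep DMSO at 1% or less.

4. Compare 10 and 60 minutes of preincubation, with matched controls, since metal removal and covalent inhibition can be slow.

5. Omit any BSA, which can soak up lipophilic compounds. Also try without detergent, as inhibition appearing only then suggests that the reported activity was aggregation.

The quickest test is one plate with fresh stocks of the four reported compounds, under your conditions and the other group's exact conditions. Include L-captopril as an active-site control, expecting an IC50 of tens to a couple of hundred micromolar. If inhibition returns, change one variable at a time, then rescreen all twelve. If captopril works and they still fail, check identity and purity by LC-MS and request the authors' material, since contaminating metals can create false hits. After that, I'd drop them.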